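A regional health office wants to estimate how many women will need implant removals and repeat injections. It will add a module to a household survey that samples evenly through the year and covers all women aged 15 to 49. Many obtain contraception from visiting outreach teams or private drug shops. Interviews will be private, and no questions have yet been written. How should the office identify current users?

Model answer. Seasonal swings in use need not distort the estimate, because sampling spans the year.

The count will rest on people reporting an ongoing state that began with a past event. A general question about what someone is doing may miss such states, possibly because nothing is being done from day to day.

Implants and injections are both of this kind. If the office accepts only volunteered answers, it risks counting too few users, and so ordering too few doses and training too few staff in removal.

It should ask about each method by name. Prompts are often thought useful mainly for withdrawal and periodic abstinence, but they can recover as much modern use or more, and reported implant and injectable use doubles in some settings. The cause is unconfirmed and results elsewhere are mixed, so the office should measure its own gain and not borrow a multiplier.

The module should begin with an open question about the past month. Interviewers should then describe every method not mentioned and ask about the same month, even if the woman has denied use or already named something. Spontaneous and prompted responses belong in separate variables. A pilot in both urban and rural sites should show whether the gain occurs, and for which methods. Because prompted answers may include overreporting, large gains should be checked across interviewers and against insertion or injection dates before they enter the forecast.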